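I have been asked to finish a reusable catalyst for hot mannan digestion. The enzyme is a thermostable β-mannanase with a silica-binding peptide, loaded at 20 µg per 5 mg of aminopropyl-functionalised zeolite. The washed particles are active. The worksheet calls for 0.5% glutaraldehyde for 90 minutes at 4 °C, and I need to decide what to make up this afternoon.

Activity on washed particles comes from adsorbed enzyme, so these readings tell me that loading worked. What keeps it there permanently depends on what the glutaraldehyde can react with.

On bare zeolite I would distrust this worksheet. That surface has no amines, and the enzyme stays only if enough neighbouring proteins become joined into a network. In a brief, cold reaction, building one can take around 10% glutaraldehyde.

My carrier, however, is covered in aminopropyl groups. Glutaraldehyde can bridge a lysine on the enzyme directly to the surface beneath it, so even an isolated molecule can be anchored. The reason for the high dose is absent, and using it could cost activity for no benefit.

I will start with 0.5% as written. For 100 µL, that means 2 µL of 25% stock and 98 µL of phosphate buffer. As with any new enzyme on an aminated carrier, I will bracket that dose with a small titration and confirm activity and retention. Then I can move on to the mannan digestions.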